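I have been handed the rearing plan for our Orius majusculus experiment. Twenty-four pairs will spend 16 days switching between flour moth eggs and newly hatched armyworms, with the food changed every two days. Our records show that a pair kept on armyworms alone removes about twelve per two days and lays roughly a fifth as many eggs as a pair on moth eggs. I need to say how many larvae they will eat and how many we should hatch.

My first thought is four armyworm periods at twelve each, or 48 per pair. But that twelve comes from chronically underfed bugs, as their poor laying shows. Mine will arrive from two days of rich food and can probably sit out much of the gap, even with nothing else in the dish.

So I should multiply the baseline by a suppression factor, r, starting near 0.3. That gives 3.6 larvae per period, or about 14 per pair altogether. With larvae present half the time, total intake is 0.3 × 0.5, only 15% of exclusive feeding.

Hatching has to cover what I offer. Twenty per dish, in every larval treatment, leaves a surplus, so this group needs 24 × 4 × 20 = 1,920.

The 0.3 rests on thin evidence, so I will pilot several cycles, starting half the pairs on each food, counting survivors and dead predators at every change, and correcting with predator-free dishes. I also want each food alone, no prey, and eggs alternating with nothing. If that last group lays as well as mine, the armyworms add little nutrition.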